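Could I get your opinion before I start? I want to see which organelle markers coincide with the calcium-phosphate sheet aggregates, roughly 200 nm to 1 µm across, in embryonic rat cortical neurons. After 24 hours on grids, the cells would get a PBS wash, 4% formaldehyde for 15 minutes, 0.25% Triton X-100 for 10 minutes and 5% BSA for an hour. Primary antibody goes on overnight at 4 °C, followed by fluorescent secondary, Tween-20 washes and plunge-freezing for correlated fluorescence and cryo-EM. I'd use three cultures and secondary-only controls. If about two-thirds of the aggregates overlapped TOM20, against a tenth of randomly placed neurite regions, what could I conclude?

The first issue is whether the mineral reaches the microscope. Formaldehyde crosslinks protein and has little direct effect on calcium phosphate when buffered near neutrality, although acidic fixative could etch it. Fixation is therefore unlikely to erase these sheets, and their electron contrast needs no stain.

The greater opportunity for loss comes after Triton opens the membranes and the grids sit overnight in calcium-free solution. Small amorphous deposits could dissolve or recrystallise, and loose extracellular aggregates could wash away. However, neutral, phosphate-rich PBS suppresses dissolution, and large sheet aggregates held in fixed protein have a reasonable prospect of surviving. Finding recognisable sheets to score would itself exclude wholesale loss. Selective loss could still change the fraction, but turning a true 10% overlap into two-thirds would require marker-positive aggregates to survive about eighteen times better. Comparing abundance and shape with an unfixed sister grid would reveal a loss on that scale. All solutions should stay near pH 7.4 and contain no chelators.

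The final step assigns fluorescence to each aggregate. Optical blur and registration error span a few hundred nanometres, so a neighbouring mitochondrion can count as overlap. Random regions account for this if they match the aggregates in size and neurite width, which matters because swellings collect organelles. Secondary-only grids address autofluorescence and secondary antibody sticking to mineral, while an irrelevant primary would cover the remaining adsorption route.

The result would support a real spatial association with TOM20-positive material, enriched roughly six- to sevenfold over chance among the aggregates retained after staining. That is consistent with a mitochondrial location or origin, but does not prove enclosure or formation there, particularly as Triton damages the membranes needed to judge enclosure. The unlabelled third need not have a different origin. The experiment is reasonable to start, with tomography of unfixed cells as the follow-up for enclosure.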